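Collection is selective whenever the components of a sample differ in location or stickiness. Mouse intestine cultured overnight drops its villi, the tiny projections of its lining, into the medium. Harvesting only the tissue can then miss an entire gene response, although RNA yield looks normal.

Likewise, cartridge prefilters for seawater can retain many bacteria far below their rated size, probably within their fibres. In each case something reassuring, a yield or a rating, conceals target left behind.

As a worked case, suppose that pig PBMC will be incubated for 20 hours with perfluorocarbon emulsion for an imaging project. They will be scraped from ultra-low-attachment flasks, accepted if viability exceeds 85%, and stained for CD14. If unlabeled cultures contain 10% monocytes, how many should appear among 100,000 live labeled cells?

This harvest also leaves a residue unexamined, and whatever concentrates there will be undercounted. Viability, like RNA yield, describes only the recovered material, while the flask's coating, like the filter's rating, cannot guarantee recovery. Predicting 10,000 may therefore be very optimistic.

Labeled human PBMC can show 8- to 17-fold lower CD11b+CD14+ frequencies despite the same precautions, possibly through adherence or CD14 internalization. The tentative planning range, 5–12% of baseline, would give only 500–1,200 events here. Whether pigs behave alike is unknown. Prepare for 500, run labeled and unlabeled cultures from several animals, and inspect the harvested flasks. Make absolute monocyte recovery a quality check alongside viability.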